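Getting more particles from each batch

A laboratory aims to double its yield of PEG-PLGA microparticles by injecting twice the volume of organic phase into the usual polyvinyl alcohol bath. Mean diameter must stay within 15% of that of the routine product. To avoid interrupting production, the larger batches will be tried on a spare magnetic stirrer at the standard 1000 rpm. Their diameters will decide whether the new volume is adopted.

This plan changes volume and stirrer together. A different stirrer at the same rpm can alone alter mean diameter by about a third, enough to fail a good process or pass a bad one. That magnitude comes from only two models, so the spare's behaviour needs measuring.

Before relying on it, make three routine batches on each unit with identical setting, bar, vessel and needle. Both the gap in means and the batch scatter should fall well below 15%. Unless they do, test both volumes on the production stirrer and decide from those batches.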